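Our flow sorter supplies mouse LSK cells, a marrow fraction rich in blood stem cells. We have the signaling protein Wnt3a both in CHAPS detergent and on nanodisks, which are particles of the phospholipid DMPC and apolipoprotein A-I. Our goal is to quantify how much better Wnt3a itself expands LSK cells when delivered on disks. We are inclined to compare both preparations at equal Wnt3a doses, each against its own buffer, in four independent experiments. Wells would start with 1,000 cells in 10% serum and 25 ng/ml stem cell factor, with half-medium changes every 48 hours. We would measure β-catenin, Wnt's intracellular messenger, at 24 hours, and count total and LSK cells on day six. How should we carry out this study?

Equal Wnt3a doses make the protein input comparable, but the two preparations bring different companions into the well. CHAPS can damage membranes, which could make the disks look better by comparison. Its own buffer control, containing the same detergent concentration, would reveal that harm, so this is largely covered. Serum and stem cell factor will drive some growth, and half-medium changes may lose a few cells, but all arms share these influences.

The disk control is less satisfactory, because buffer contains neither DMPC nor apolipoprotein A-I. Together these form a particle resembling nascent high-density lipoprotein, which draws cholesterol out of cell membranes and can supply phospholipid. Membrane cholesterol affects growth factor signaling and proliferation in blood stem and progenitor cells. The disks could therefore change LSK numbers without any Wnt3a. Serum already contains lipoproteins, but fresh cholesterol-free disks are especially good acceptors, so I cannot assume that their effect is negligible over six days. Subtracting buffer would credit that entire effect to Wnt3a.

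Could the β-catenin measurement separate the two? A rise at 24 hours would show that Wnt3a is signaling, but it would not say what share of the cells on day six resulted from that signal. Wnt3a could raise β-catenin while the carrier drives much of the growth. Four independent experiments would simply repeat the same confounding, so the carrier needs to be measured alone.

I would run the proposed study with one added arm of empty nanodisks, prepared the same way, matched for DMPC and apolipoprotein A-I, and replenished on the same schedule. Within each experiment, divide the absolute LSK count with Wnt3a disks by that with empty disks, and the count with Wnt3a in CHAPS by that with CHAPS buffer. The ratio of those two fold changes estimates the delivery advantage. I am unsure how large the carrier effect will be, but quite sure that omitting this arm risks attributing it to Wnt3a.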